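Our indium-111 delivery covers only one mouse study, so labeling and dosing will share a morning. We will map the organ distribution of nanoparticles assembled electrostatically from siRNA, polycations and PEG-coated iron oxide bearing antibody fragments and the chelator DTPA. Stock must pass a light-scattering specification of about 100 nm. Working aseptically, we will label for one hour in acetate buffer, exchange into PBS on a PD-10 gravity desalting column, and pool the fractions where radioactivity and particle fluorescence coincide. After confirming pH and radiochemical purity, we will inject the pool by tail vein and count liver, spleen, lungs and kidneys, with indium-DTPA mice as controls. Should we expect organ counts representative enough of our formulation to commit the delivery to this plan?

Organ counts follow the indium, so it has to stay attached to the particles. DTPA binds indium readily in acetate and holds it well enough for an ordinary distribution study. The PD-10 removes small unbound species, your purity check confirms that, and the indium-DTPA mice show what free chelate looks like. Loose label is therefore a small concern. So is the injection vehicle, given aseptic handling, exchange into PBS and a pH check.

The physical state of the particles is less secure, because you measure size before labeling. These assemblies are held together by charge. Acidic acetate can increase polycation protonation, and PBS then shortens electrostatic screening to under a nanometer while supplying phosphate that can bridge polycations. Either change could rearrange or aggregate them. PEG offers protection, but having it on the iron oxide does not ensure that it covers the siRNA and polycation surfaces.

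Would your later checks reveal such a change? A PD-10 excludes essentially everything larger than a few nanometers, so intact particles, separated iron oxide and any aggregates that pass through the bed emerge together. Radioactivity and fluorescence could coincide, with excellent radiochemical purity, in a badly altered preparation. In the mouse, however, clumps several microns across lodge in the lungs, the first capillary bed after the tail vein, while smaller ones favor liver and spleen. You could mistake a handling artifact for your formulation's distribution, and the chelate controls would not expose it.

I would hold off committing the delivery until you have closed that gap. I cannot say aggregation is more likely than not, but it is a credible risk to your only study. Rehearse the whole procedure beforehand with nonradioactive indium, measuring size after the expected wait for dosing and adjusting conditions if it drifts. Then repeat light scattering on the actual pool, and inject only if it still meets your specification.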